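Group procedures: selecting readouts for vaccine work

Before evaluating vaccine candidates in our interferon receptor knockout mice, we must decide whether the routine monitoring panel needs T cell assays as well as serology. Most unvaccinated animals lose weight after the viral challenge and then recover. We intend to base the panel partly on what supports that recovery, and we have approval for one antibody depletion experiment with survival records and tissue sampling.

Most people would first remove both subsets and drop the T cell assays if survival held. However, doubly depleted mice can fare better than singly depleted ones.

1. Include control, CD4, CD8 and double depletion arms from the outset, sized so that single-subset effects are detectable.
2. Use multiplicity-corrected log-rank tests, including double versus single arms. Models disagree, and this reveals your pattern.
3. Sustain depletion for three weeks, tracking weight and survivors' final viral load, since survival can hide lingering disease.
4. Keep the assays unless every depletion's confidence intervals rule out meaningful effects on all these outcomes.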